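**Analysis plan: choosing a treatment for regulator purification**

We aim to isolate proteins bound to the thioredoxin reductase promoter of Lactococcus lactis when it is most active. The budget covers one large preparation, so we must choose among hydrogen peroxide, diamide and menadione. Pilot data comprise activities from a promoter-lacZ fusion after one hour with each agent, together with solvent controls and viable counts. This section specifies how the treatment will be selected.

We will select the agent giving the greatest native transcript induction by RT-qPCR across three independent cultures. Induction will be 2^(ΔCt solvent − ΔCt treated), where ΔCt is target Ct minus that of a verified stable reference, assuming near-perfect efficiency. Oxidants can suppress LacZ activity unequally without disturbing our pilot controls, so enzyme ratios could commit the preparation to a weaker inducer. Pilot activities will count only at doses that neither inactivate preformed enzyme in reductant-free extract nor reduce activity relative to lacZ mRNA in cells carrying a constitutive fusion.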